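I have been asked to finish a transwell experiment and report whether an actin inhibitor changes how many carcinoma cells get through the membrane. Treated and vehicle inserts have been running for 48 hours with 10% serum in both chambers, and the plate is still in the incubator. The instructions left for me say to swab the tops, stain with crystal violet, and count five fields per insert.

That stain will show me only cells that crossed and held on. Over two days in serum, some may drop off, and disturbing actin could increase that number while the membranes look identical. I need to keep the lower wells. I'll pellet their medium and count viable floaters, then fix and count the floors. Because floor and membrane differ in size, I'll multiply each mean field count by surface area divided by field area. I'll report underside cells and lower-well cells separately, and use their sum to estimate crossing.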